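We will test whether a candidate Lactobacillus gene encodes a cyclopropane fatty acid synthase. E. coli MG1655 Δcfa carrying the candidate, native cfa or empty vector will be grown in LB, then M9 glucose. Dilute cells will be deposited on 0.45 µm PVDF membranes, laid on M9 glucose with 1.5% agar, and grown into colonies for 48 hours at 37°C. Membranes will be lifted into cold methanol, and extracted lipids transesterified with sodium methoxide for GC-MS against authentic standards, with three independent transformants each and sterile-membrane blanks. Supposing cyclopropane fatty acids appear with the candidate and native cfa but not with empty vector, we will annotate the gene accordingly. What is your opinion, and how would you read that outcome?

We can start with what the enzyme needs. A cyclopropane fatty acid synthase transfers a methylene group from S-adenosylmethionine to an unsaturated chain in a membrane phospholipid. E. coli makes the donor on M9 glucose and supplies palmitoleoyl and cis-vaccenoyl chains, the latter being the precursor of lactobacillic acid. The host therefore offers suitable substrates. Poor expression could explain a negative result, but would not undermine the positive one we are considering.

Could the products come from somewhere else? Carryover from LB should be heavily diluted by passage through M9 and growth from a small inoculum. Agar and PVDF might contribute contaminants, but these should also appear in the sterile-membrane blanks or empty-vector samples. With chromosomal cfa deleted, the host has no other known route to these lipids, so it is unlikely that the candidate merely switches on a host enzyme.

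Colonies grown for 48 hours will contain cells with different oxygen supplies and growth states. That could change how much product accumulates, which would matter if we were ranking enzyme activities. We are asking whether product appears at all, the reaction needs no oxygen, and native cfa shows that these conditions support it.

Then we have the analysis. Harsh acidic methylation can damage cyclopropane rings, but sodium methoxide preserves them and converts the ester-linked chains on which this enzyme acts. Its failure to methylate free fatty acids is therefore unimportant. Cyclopropane esters can resemble isomeric monounsaturated esters by mass spectrum, but retention times against authentic standards, supported by the native cfa sample, address that ambiguity.

I see little risk of a misleading positive, and we should go ahead as planned. Given the stated outcome, I would be quite confident that the gene encodes a cyclopropane fatty acid synthase, and we can annotate it on the basis of functional complementation in E. coli.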